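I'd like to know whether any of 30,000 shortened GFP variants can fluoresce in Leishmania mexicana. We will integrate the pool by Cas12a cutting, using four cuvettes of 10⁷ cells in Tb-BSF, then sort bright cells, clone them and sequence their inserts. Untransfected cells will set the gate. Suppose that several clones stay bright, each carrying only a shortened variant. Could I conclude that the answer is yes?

Autofluorescence is the usual objection, but your untransfected control accounts for it. More striking is that a large collection must pass through an inefficient step, which leaves some members untested. Tb-BSF yields roughly 20-fold fewer transfectants than the Lonza Basic Parasite kit, for reasons unknown, and you will probably miss around half of your variants. That is why thorough screens combine cutting with kit cuvettes of 10⁸ cells, to get one transfectant per 70–100.

Such losses mislead only when a conclusion depends on what is missing, as in claiming that a variant fails or that yours is the brightest. You ask whether at least one works, and no absent variant can undo a verified bright clone. So yes, that result would settle it. Run the four Tb-BSF cuvettes as planned, and report the variants that you confirm.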